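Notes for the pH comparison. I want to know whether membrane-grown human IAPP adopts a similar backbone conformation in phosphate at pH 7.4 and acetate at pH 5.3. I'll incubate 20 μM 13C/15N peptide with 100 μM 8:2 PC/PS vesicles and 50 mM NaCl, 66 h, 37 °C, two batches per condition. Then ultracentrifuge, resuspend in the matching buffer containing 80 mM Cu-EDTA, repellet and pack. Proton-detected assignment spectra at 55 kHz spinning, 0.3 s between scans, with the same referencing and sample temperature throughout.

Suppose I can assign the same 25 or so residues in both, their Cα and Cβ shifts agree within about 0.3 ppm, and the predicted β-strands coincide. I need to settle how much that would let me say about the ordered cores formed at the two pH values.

I could say that the ordered cores have similar backbone conformations and the same β-strand positions across those 25 or so residues. Cα and Cβ shifts track backbone torsion angles, and a change of secondary structure would typically move them by a ppm or more, well beyond 0.3 ppm.

Could the Cu-EDTA have erased a difference? It would have to refold already grown fibrils, which is unlikely with the copper tightly chelated and each sample in its own buffer. It speeds relaxation while barely moving carbon shifts.

I'll report a similar core backbone conformation at both pH values. That claim doesn't extend to protofilament packing or the unassigned residues.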